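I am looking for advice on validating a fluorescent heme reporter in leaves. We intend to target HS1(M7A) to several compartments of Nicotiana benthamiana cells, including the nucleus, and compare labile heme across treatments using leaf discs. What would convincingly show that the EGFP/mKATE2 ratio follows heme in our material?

The customary positive control is a hemin soak, but it makes a functional sensor look dead. At 0.5 mM without surfactant, hemin does not detectably move even cytosolic HS1(M7A) in N. benthamiana discs.

What does work is changing how much heme the cells make. Feed the precursor 5-aminolevulinic acid (ALA) at 0.5, 1 or 2 mM in 20 mM Tris, pH 7.4, for 24 dark hours, and the ratio drops relative to buffer. Inhibit synthesis with 125, 250 or 500 µM gabaculine in PBS for 24 hours, and it climbs. Do this in the cytosol, plastids or mitochondria. Nuclei hardly react to gabaculine or to ALA up to 1 mM.

Because experience with hemin is mixed across laboratories, try it on your own cytosolic discs, matched for age. Compare 0.5 mM hemin, 1 mM ALA and their vehicles after a day in darkness, adding a quick hemin dip to account for surface light absorption. Rinse, and avoid wounded margins when imaging. If nothing responds, troubleshoot. Accept hemin if it repeatedly reads below vehicle and dip, and otherwise rest your validation on ALA and gabaculine.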